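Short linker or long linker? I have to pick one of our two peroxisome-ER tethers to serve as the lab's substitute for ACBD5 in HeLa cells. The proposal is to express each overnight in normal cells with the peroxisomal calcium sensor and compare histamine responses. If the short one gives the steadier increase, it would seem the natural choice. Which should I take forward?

I can't choose from that comparison. A short tether can increase the rise in normal HeLa cells and still give no detectable rescue when ACBD5 is depleted. That is known for just one linker pair, with the cause unsettled, so I shouldn't pick the long one by default either.

The deciding experiment puts each tether and a non-bridging control under both control and ACBD5 siRNA. The siRNA goes in 72 hours before imaging, and tether and sensor go in 24 hours before. I'll give 100 µM histamine in calcium-free buffer, followed by 1 mM calcium, and score rescue on the first rise because depletion can spare the second. I'll test the tether-by-depletion interaction across independent transfections.

Linkers can also shift targeting and peroxisome position, though the evidence is qualitative. I'll look at ours against a peroxisome marker in sensor-expressing cells of similar tether brightness. If they differ, I'll try matching on peroxisomal signal and position, and redesign if they barely overlap.

I'll take forward whichever better restores the first rise in depleted cells. If neither does, I won't adopt either.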